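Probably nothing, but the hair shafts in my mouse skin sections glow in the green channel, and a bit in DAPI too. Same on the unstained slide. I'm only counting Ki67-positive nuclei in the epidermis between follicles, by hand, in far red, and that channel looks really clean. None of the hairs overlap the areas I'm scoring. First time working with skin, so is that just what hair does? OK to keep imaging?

Yes, that's just what hair does, so keep imaging. Keratin-rich shafts autofluoresce in the green and DAPI channels, and your unstained slide confirms that it isn't from your staining. With clean far red and no hairs over the scored areas, it won't affect your Ki67 counts. Just set the DAPI exposure on the epidermal nuclei, since a bright shaft can fool autoexposure.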